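On a quick reading, I'd have called the worm neuron AIA irrelevant to odour learning, since silencing it alone leaves learning intact. But broader silencing nearly abolishes learning, and sparing AIA restores it. Other neurons probably compensate.

I'd also have trusted good yields from bacteria engineered to put phosphoserine at a stop codon. Without their termination factor, though, they can finish the chain with ordinary amino acids. Both readouts conceal how the result came about.

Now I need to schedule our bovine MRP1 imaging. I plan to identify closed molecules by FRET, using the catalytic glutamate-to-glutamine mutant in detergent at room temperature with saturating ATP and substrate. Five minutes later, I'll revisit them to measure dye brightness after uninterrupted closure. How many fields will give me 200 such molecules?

I too am judging by an endpoint after blocking one mechanism, so a substitute could operate unseen. Hydrolysis is my AIA, and reversal of closure is my ordinary amino acid. Most molecules would look closed on my return, but nearly all would have opened meanwhile. I'd overcount enormously.

Unlike mutant TmrAB, mutant MRP1 stays closed only as long as wild type, around 30 seconds. Roughly one in ten thousand would qualify, so extra fields won't help. My first booking will instead compare the mutant, wild type with 1 mM orthovanadate, and untrapped wild type in dim, continuous recordings. Vanadate isn't guaranteed either, so I'll measure occupancy and bleaching-corrected lifetime τ, then budget fields from the closed count multiplied by exp(−300 s/τ).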